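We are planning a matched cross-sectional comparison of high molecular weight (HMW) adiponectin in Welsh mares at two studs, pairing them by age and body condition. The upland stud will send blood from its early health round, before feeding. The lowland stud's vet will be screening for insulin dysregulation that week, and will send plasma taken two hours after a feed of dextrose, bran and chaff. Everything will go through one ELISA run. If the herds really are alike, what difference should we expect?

Expect the lowland mares to read higher even if the herds are identical at rest. Two hours into an in-feed oral glucose test, median HMW adiponectin is up by roughly 20–50% across horses and ponies. The rise is greater in ponies than in horses and in mares than in geldings, so yours could be substantial. Neither matching nor a shared ELISA run helps, because stud and sampling time coincide completely.

1. Ask the lowland vet to draw the HMW sample before offering the test feed, keeping the later draw for insulin.

2. Have both studs withhold hay and concentrates for three hours before the resting draw.

3. Calculate the matched differences from resting plasma only.

4. Where only two-hour plasma arrives, request a fresh resting sample. Do not divide by an average rise, since animals vary and about a third do not rise at all.

Total adiponectin shows no detectable change during the test, so agreement between the herds on that measure would not validate the HMW comparison. Send both studs the same pre-meal collection instructions.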